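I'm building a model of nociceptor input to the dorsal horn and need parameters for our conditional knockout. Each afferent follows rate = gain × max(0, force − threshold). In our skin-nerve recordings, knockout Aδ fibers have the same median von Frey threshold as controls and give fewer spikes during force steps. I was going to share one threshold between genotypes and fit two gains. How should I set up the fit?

First obtain thresholds from a continuous force ramp, because sharing that parameter forces any real threshold shift into your gain estimate. Filaments are too widely spaced to justify the constraint. If yours jump from 4 to 8 mN, fibers with thresholds of 4.5 and 7.5 mN both score 8.

In new recordings, use a feedback-controlled probe at each fiber's most sensitive point. Pilot 0 to 100 mN over 10 seconds, then hold rate and tip constant. Threshold is the measured force at the first spike, approximately ramp rate × (spike latency − conduction delay). Enter nonresponders as exceeding the maximum.

Collect sustained steps from those same fibers and fit firing against force minus individual threshold. Overlapping genotype curves favor shared gain, whereas different slopes favor separate gains. Share threshold only if the confidence interval on its difference excludes shifts that would alter your model's output.

Ramps have only indirect evidence of better sensitivity, so collect filament values alongside them for comparison. Until then, simulate threshold-only, gain-only and mixed versions, and flag predictions that depend on the choice.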